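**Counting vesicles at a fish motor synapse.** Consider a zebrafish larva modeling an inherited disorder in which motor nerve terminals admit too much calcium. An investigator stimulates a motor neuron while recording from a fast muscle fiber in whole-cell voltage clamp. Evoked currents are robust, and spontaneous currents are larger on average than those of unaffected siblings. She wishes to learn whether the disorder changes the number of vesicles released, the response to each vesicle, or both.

Spontaneous currents measure the response to one vesicle only if vesicles are released singly. Overactive terminals may violate this condition, making a presynaptic change look like an enlarged quantum. Tetrodotoxin and calcium removal offer no guarantee, because they can eliminate giant events while leaving the rest inflated.

A better unit comes from rare evoked release. With tetrodotoxin absent, the investigator finds for each genotype the calcium concentration at which about four fifths of action potentials produce no current. Under Poisson release, about nine tenths of the remaining responses are then unitary. She gathers around 100 at the proper latency and takes the first peak of their amplitude distribution as q. The mean current in normal calcium, at the same holding potential, divided by q gives the vesicle count.

The argument for multivesicular events is indirect and derives from flies, so it needs testing in fish. The peak should remain fixed as calcium falls further. If it matches the sibling value despite oversized minis, multivesicular release is favored. If it remains larger, the quantum itself has probably grown.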